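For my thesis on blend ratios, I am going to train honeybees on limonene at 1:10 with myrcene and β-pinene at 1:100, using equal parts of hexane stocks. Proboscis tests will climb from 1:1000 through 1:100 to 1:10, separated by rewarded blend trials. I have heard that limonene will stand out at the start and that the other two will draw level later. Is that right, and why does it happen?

Yes. At 1:1000, given first, limonene alone gets roughly the blend's response rate, and at the two later dilutions all three get it. The early lead comes from limonene's larger share during training. Make myrcene or β-pinene the concentrated one and the lead passes to it.

The levelling is harder to pin down. Perhaps a concentrated stimulus sets off extension even when the bee has learnt it only slightly. Or perhaps she really does improve on the minor compounds, given that you keep rewarding the blend. Your series raises concentration and accumulates rewards together, so it cannot choose between those stories.

For the thesis, add groups with each compound dominant, plus an equal-ratio group. In that last group all three drop similarly below the blend at 1:1000, so falling short of the blend does not by itself mean unequal learning. Also make sure fresh bees can learn and discriminate each odorant at 1:1000. Keep that dilution at the front of your series, and draw your conclusions from differences among the compounds there.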